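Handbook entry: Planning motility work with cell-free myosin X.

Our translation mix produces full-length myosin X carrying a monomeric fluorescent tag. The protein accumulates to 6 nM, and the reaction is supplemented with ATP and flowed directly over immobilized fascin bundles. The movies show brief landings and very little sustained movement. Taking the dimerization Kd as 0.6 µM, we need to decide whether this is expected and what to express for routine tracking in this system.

The protein has never been more concentrated than 6 nM. An equilibrium estimate can undercount dimers when a stock well above Kd is diluted just before imaging, because pairs formed in the stock may persist. This reaction has no such history, so use the ordinary calculation.

1. Calculate free monomer as M = (Kd/4)(√(1 + 8C/Kd) − 1), where C is total chain concentration. With C = 6 nM and Kd = 600 nM, M is about 5.9 nM.
2. Calculate the paired fraction as 1 − M/C. It is about 2%, so scarce runs are expected and need not indicate damaged protein.
3. Load at a normal pace, since there is no surplus of dimers to preserve.
4. Express a forced dimer for routine tracking. Retain the complete antiparallel coiled-coil and put about twenty flexible residues between it and a leucine zipper, because fusions that disturb the native geometry can slow the motor.
5. Validate speed and steps against purified full-length protein on both bundles and single filaments, since agreement on one track does not guarantee agreement on the other.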